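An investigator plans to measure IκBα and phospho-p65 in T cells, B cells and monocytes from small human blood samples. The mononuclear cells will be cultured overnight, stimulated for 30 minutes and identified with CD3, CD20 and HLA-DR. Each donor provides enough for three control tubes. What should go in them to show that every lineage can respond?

The task is to choose stimuli for an early signal, and the best-known recipes were written for late functions. Those recipes can overstate what a single pathway needs. Reasoning from cytokine assays, one might reserve PMA plus ionomycin for T cells and find separate stimuli for the other lineages, crowding out the vehicle tube. Yet protein kinase C, the target of PMA, probably activates IκB kinase well enough unassisted.

In practice, PMA alone activates NF-κB in essentially all T and B cells, but not robustly in monocytes. The three tubes should therefore hold vehicle, 50 nM PMA for both lymphocyte gates, and 100 ng/mL ultrapure LPS for monocytes. After 30 minutes at 37°C, add ten volumes of fixative for 10 minutes at that temperature, then permeabilize in methanol-based buffer on ice for 30 minutes. Accept each gate when its positive control shows lower IκBα and higher phospho-p65 than its own vehicle.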